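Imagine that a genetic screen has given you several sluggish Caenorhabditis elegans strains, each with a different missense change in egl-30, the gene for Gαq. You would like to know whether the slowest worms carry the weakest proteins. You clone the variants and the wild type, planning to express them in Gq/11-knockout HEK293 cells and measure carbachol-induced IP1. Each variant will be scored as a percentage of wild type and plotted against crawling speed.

Look first at your denominator. If wild type is silent, all those percentages are noise. Worm Gαq can be silent where mouse Gαq responds, and neither the chaperone RIC-8A nor extra M3 receptor necessarily helps alone. Try them in succession and you could abandon two things that work together.

So start with both. For 2.8 million cells, use 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3, 2.4 µg empty vector and 24 µg polyethylenimine. After 48 hours, titrate carbachol up to 100 µM for 40 minutes at 37 °C in LiCl buffer, and subtract unstimulated IP1.

This combination can support C. elegans Gαq, but the need for both is established only for another nematode's protein, and labs report mixed outcomes. Check your wild type with neither, each and both, against matching cells without Gαq. Demand a dose-dependent response above those controls across three independent transfections. Only then should you score the variants under identical conditions, checking expression and localization before you call any of them dead.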